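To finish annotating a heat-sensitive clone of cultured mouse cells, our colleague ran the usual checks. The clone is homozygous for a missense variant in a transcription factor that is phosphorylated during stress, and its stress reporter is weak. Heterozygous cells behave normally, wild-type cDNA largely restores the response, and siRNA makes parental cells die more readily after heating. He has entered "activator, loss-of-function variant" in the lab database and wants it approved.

Approving this now could get both labels backward. The protein might repress until phosphorylated, with the variant repressing permanently. Wild-type protein can mask such a variant, and siRNA would mimic its poor survival simply by preventing induction.

Have him deplete the factor in the variant clone and parental cells, using control siRNA and confirming depletion. If the clone's reporter recovers, the variant is actively doing harm. Expect heat tolerance to approach only knockout levels. He should base the normal function on endogenous transcripts in knockout and parental cells, both heated and unheated.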